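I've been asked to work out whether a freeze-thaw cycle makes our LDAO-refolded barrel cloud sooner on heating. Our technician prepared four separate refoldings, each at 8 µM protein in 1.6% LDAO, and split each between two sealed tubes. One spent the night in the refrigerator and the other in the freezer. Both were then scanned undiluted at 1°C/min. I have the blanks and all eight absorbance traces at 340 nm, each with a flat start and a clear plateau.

Most people would fit the midpoints and subtract within each pair, and I can see no reason to do otherwise.

I would hesitate if the tubes shared only a detergent-to-protein ratio. A sample richer in both can cloud later, apparently because the additional detergent more than offsets the additional protein. In that case I would want one concentration series at constant detergent and another at constant ratio. But these pairs are halves of the same solution, scanned undiluted on the same ramp. Their absolute concentrations match, so those series would add nothing to this question.

I will subtract the blanks, fit a sigmoid to each trace and inspect the residuals. For each refolding, I will calculate d = Tm(frozen) − Tm(refrigerated). With four pairs, the 95% interval is the mean of d plus or minus 3.18 times its standard error.

If that interval lies below zero, I will report that freezing brings aggregation forward at 8 µM protein, 1.6% LDAO and 1°C/min. If it spans zero, I will say how large a shift remains plausible.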